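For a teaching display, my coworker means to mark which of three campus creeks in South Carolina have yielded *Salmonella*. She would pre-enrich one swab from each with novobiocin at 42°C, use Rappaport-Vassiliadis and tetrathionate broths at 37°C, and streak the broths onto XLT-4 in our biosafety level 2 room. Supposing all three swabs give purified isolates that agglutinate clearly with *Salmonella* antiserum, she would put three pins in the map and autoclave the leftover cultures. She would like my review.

The step I looked at hardest was the disposal. Leftover pre-enrichment matters when a southeastern US creek swab, cultured under these conditions, is negative in both broths. Those broths overlook some *Salmonella* that grows if the pre-enrichment goes straight onto XLT-4, and accepting their negatives can sacrifice around a fifth of the positives, sometimes more. For such a swab, discarding the flask would throw away the chance to correct the result.

In the outcome she describes, there is no such swab. Every creek has supplied a confirmed isolate through the broths, so no negative remains to be overturned. Her map also claims only that the organism was found in each creek. It says nothing about concentration or the range of serotypes, and a further isolate could neither add a pin nor remove one.

Her routine is sound for this purpose, and I approve it as written. With those three confirmations in her notebook, she should mark all three creeks positive and autoclave the leftovers.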